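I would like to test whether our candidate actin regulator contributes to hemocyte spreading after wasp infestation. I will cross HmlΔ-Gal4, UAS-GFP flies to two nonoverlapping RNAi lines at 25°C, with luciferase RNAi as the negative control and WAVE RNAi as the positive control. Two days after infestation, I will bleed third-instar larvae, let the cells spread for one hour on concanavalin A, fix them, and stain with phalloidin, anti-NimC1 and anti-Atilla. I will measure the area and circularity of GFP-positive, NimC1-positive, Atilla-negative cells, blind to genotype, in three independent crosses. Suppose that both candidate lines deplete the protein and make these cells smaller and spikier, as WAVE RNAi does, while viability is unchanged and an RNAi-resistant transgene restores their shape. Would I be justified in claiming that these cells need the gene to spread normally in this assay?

Wasp infestation changes which hemocytes are present, and that could easily confuse a comparison of cell shapes. Lamellocytes are large and flat, so a knockdown that merely reduced their numbers would lower the average area without impairing any cell's ability to spread. You avoid that by measuring only NimC1-positive, Atilla-negative cells. Requiring GFP also restricts you to cells in which the driver has been active, which matters because Hml expression falls as lamellocytes differentiate.

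Could some cells inside that gate be at an early stage of conversion? They could, and the markers will not resolve every intermediate. However, a modest shift in their frequency would not readily explain cells becoming spiky as well as small, which is what you expect when a broad lamellipodium fails to form. Even if the gene acted partly through the state of these cells, they would still need it to spread normally. That possibility bears on the mechanism, which your claim leaves open.

The evidence tying the defect to the gene is strong. Two nonoverlapping hairpins are unlikely to hit the same unintended target, both deplete the protein, and a resistant transgene restores the shape. An added UAS construct can sometimes weaken RNAi by competing for Gal4, but that would not explain why two independent hairpins caused the same defect in the first place. Luciferase RNAi controls for driving a hairpin in infested animals, and unchanged viability argues against the cells simply dying. Blind measurement across three crosses makes scoring bias or one odd vial unlikely, provided you treat the crosses as your replicates.

Concanavalin A is an artificial surface, and one hour is a single time point, so you would not have shown a role in encapsulation or distinguished slow spreading from a permanent block. Your wording asserts neither. With those results, I would be confident in saying that these cells need the gene to spread normally in this assay, and I would run the experiment as you have designed it.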